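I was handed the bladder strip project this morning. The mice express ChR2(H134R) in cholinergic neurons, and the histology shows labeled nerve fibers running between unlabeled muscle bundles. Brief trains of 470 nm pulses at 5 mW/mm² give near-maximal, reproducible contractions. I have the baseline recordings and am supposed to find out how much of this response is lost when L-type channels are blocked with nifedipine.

Bright light, ChR2, and nifedipine together make me ask where the calcium gets in. When the opsin sits in smooth muscle, strong illumination apparently admits enough calcium directly to hide L-type block, and long exposures alkalinize the cells. In that preparation I would compare light-response curves with and without a saturating blocker and stay where contraction is abolished.

Here, though, the opsin is in the nerves. The muscle has no ChR2 pore through which calcium could bypass its own channels. It responds to released transmitter, much as it would during electrical field stimulation. I therefore have no reason to dim the light until nifedipine removes everything, and any surviving force may be a real part of the transmitter response.

I will keep the existing trains, collect stable baselines, equilibrate with 1 µM nifedipine, and stimulate again. Parallel vehicle strips will track rundown, and a KCl challenge will confirm that the drug works. I will report 1 − T(nifedipine)/T(baseline), corrected for rundown, as the nifedipine-sensitive fraction under this stimulation.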